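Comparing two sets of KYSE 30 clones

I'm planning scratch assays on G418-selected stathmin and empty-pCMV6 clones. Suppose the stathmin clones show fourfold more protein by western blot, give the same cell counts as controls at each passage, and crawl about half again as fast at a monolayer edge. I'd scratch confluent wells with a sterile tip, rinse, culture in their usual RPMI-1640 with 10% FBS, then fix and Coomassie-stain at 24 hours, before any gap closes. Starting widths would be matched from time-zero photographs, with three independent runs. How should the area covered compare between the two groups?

A scratch fills through both cell movement and cell division, and 24 hours in 10% FBS allows KYSE 30 cells to do both. The main question is therefore whether extra stathmin could increase coverage by speeding proliferation. To mimic a 50% gain in covered area within roughly one cell cycle, the growth advantage would need to be substantial, and it would compound into an obvious difference over a passage of several days. The clones instead give equal counts at each passage. Unless those counts were always taken after growth had plateaued, division should contribute similarly in both groups. Mitomycin C or serum withdrawal is therefore unnecessary for this comparison.

A second consideration is whether faster crawling translates into faster advance of the sheet, since cells can move quickly without moving in a useful direction. Here, however, the speed difference applies at a monolayer edge, where neighbours restrict movement and the free surface directs it into the gap. Cancelling the advantage would require about a one-third loss of directional efficiency, and nothing given suggests that. Because starting widths are matched and no gap closes, the faster cells also have room to show their advantage throughout the assay.

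The stathmin clones should cover more of the scratch, roughly 1.5 times the area newly covered by the empty-pCMV6 clones for the same scratch length. For example, if controls fill 40% of the original gap, the stathmin clones should fill about 60%. A shared contribution from spreading and division could make the ratio slightly smaller. Coverage should be calculated as the time-zero gap area minus the 24-hour gap area in matched fields, and the difference can reasonably be attributed to faster migration.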